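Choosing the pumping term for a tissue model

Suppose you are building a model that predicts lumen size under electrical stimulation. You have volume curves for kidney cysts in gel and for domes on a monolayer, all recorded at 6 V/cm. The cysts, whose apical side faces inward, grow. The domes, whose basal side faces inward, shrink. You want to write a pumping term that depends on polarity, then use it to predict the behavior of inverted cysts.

Establish the sign of transport before writing that term. The field makes the monolayer migrate, which probably breaches dome rims and can empty a lumen that transport is filling. Fitting these curves would build that artifact into every prediction.

Repeat the dome recordings with migration stalled. Titrate the PI3K inhibitor LY294002 on flat sheets to near-zero velocity at your field, starting around 25 µM, since twice that can reverse movement. Remove silicone stencils, preincubate for an hour and maintain the dose during perfusion. Record field and sham conditions with and without drug. Measure motion around every dome, and retain those below a cutoff set from shams, blind to volume. Compare their baseline-normalized volumes with drug-treated shams.

Expect stationary domes to inflate. If they do, give the model an inward term for both orientations. Do not treat its fitted size as the native pumping rate, because the drug may affect transport. The prediction for inverted cysts remains provisional and needs a direct test, since their geometry differs from that of domes.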